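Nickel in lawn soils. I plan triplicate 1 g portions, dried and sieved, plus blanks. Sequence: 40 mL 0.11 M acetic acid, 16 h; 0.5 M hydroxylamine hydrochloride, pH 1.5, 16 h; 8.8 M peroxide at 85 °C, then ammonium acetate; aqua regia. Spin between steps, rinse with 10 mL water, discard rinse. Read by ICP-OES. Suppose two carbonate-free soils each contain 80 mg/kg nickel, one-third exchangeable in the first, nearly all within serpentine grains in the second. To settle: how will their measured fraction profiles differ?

The four steps nominally release exchangeable and acid-soluble, reducible, oxidisable and residual nickel. With no carbonate to consume the acetic acid, the first step should recover most of the exchangeable pool. In the first soil that is about 27 mg/kg, or roughly 0.7 mg/L in the 40 mL extract, which is easily measured by ICP-OES.

In serpentine, nickel substitutes for magnesium within the silicate lattice. Acetic acid should release little of it. The more acidic hydroxylamine and peroxide steps may leach some from grain surfaces, but most should remain until the hot aqua regia, which attacks serpentine well.

Could carry-over, rinse losses or incomplete extraction blur this contrast? A 1 g pellet retains roughly 0.5 to 1 mL of the 40 mL extract, which is about 1 to 3% of the dissolved nickel, or under 1 mg/kg after the first step. The rinse removes most of that, so little reaches the next fraction. Losing a few percent of the solids during decanting would lower the later fractions by a few mg/kg at most. Some readsorption could likewise move a little nickel from the first fraction to the second. To make the profiles look alike, however, these errors would have to misplace most of a 27 mg/kg pool, and they are much too small for that.

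The profiles will therefore differ clearly despite equal totals. The first soil should give roughly 25 to 27 mg/kg, about a third of its nickel, in the acetic acid step, with the rest divided among the later fractions according to its oxides, organic matter and minerals. The second should give at most a few mg/kg in acetic acid, minor amounts in the middle steps and the large majority in aqua regia. The first soil holds much more readily mobile nickel.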